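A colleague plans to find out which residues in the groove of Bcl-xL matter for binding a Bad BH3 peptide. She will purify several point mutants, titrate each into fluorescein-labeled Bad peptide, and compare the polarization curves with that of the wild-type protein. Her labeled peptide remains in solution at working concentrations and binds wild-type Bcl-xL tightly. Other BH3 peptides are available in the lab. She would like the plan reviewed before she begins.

The plan is sound. My first question about any such assay is whether the peptide of interest makes a usable tracer. A weak one stays largely unbound, and practical experience is that some peptides become insoluble on labeling. In those cases it pays to label another partner for the same site and displace it with the unlabeled peptide.

Her Bad tracer is soluble and binds the wild type tightly, so she has no such difficulty to get around. Direct titration answers her question with the fewest assumptions. It is also the right design for mutants, because a change in the groove could weaken another BH3 tracer as well, complicating any conclusion about Bad.

She should hold tracer concentration and buffer constant, run the wild type alongside the mutants, and include tracer alone as the baseline. A mutant that fails to approach saturation should be reported with a lower limit on its dissociation constant. She should keep the labeled Bad peptide and carry out the titrations as planned.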